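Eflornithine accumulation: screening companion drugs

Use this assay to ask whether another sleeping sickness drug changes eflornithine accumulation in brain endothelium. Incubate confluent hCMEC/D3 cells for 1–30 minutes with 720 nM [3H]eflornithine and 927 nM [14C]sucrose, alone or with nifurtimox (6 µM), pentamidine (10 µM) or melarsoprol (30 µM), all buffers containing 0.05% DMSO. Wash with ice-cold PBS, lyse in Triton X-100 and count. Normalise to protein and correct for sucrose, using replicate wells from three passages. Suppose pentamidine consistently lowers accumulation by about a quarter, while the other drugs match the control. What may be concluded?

DMSO can alter membrane permeability and transporter behaviour, so the solvent deserves a brief check. At 0.05%, or about 7 mM, for no more than 30 minutes, it is well below the percent-level concentrations usually needed to disturb membranes. It is also present in every buffer, including the control. To generate this pattern, it would have to act selectively in the pentamidine wells, and there is no good reason to expect that.

Pentamidine might instead lower counts by injuring or detaching cells. However, protein normalisation accounts for cell loss, and sucrose corrects for retained extracellular fluid while also flagging leakiness. Injury sufficient to remove a quarter of the accumulation is unlikely at 10 µM over so short an exposure, and the sucrose and protein values already collected would show gross damage. A transport interaction is more plausible, since pentamidine is a dication present in about fourteen-fold excess over eflornithine, an analogue of a cationic amino acid.

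It may be concluded that 10 µM pentamidine reduces eflornithine accumulation in hCMEC/D3 cells by about 25%, while nifurtimox and melarsoprol have no detectable effect at the concentrations and times tested. Partial inhibition of a cation-sensitive uptake route is the likeliest explanation, although the screen does not identify a carrier or establish competition. The finding applies to endothelial accumulation at tracer eflornithine concentrations, and it makes pentamidine the drug to follow up if effects on passage into the brain at therapeutic doses are of interest.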